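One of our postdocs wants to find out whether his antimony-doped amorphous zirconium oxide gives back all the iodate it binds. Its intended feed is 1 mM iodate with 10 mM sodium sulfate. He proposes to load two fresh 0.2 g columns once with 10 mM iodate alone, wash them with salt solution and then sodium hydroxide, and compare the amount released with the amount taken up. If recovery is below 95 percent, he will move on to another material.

Recovery from this oxide depends on the solution it was loaded from. After pure 10 mM iodate, about a tenth to a fifth resists both salt and alkali, yet after 1 mM iodate with sulfate, alkali usually removes everything. His plan could therefore reject a good sorbent, while also crediting it with some ten times its working capacity.

He should saturate the columns with the intended feed at its proper pH, rinse with about 15 mL of water, and strip with 0.1 M NaOH until release dies away. Recovery is the stripped amount over the bound amount, which is the input less the effluent and rinse. Any shortfall should be confirmed by iodine analysis of the solid.

One loading is not enough, as the fresh doped oxide can disappoint on its first cycle even with tenfold excess sulfate. Between runs he should wash, pass 0.1 M HCl until the pH is the same at both ends, and rinse briefly. He should run about four cycles, record the first separately, and apply his threshold to the rest.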